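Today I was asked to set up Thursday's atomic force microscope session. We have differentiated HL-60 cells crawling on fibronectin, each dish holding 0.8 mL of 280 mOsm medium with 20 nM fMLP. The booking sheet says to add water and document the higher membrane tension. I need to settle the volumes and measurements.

The usual move is to add an equal volume and trust the swelling, which overlooks the cells' ability to compensate. At 140 mOsm I should expect polarized cells with no detectable force increase. At 70 mOsm I should expect collapsed fronts and about twice the tension.

My real task is therefore to locate where buffering gives out. Using V(C₀/C − 1), separate dishes get 0.8, 1.44 or 2.4 mL of water to reach 140, 100 or 70 mOsm. All additions will contain 20 nM fMLP.

I will inspect polarity, then probe each cell before and about five minutes after dilution. The concanavalin A-coated cantilever touches at 100 pN for 5–10 seconds, withdraws 10 µm and waits. The breakage step gives F, provided there is only one step and the tether lasts no more than 15 seconds. Apparent tension is F²/(8π²B), taking bending rigidity B as 2.7 × 10⁻¹⁹ J.

I will keep the smallest addition that repeatedly raises force. Experience elsewhere is inconsistent, so Thursday's paired readings must decide.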